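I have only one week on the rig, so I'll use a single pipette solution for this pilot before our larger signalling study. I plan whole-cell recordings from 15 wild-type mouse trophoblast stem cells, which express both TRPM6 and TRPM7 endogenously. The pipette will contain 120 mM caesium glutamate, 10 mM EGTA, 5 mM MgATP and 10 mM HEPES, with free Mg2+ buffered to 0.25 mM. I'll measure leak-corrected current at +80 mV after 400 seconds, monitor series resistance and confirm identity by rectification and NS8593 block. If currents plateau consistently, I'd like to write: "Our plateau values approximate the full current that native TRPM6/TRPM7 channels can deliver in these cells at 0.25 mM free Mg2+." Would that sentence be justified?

The sentence requires that, at 0.25 mM free Mg2+, nothing else in the recording holds the current substantially below its maximum. The usual way of revealing that maximum is to dialyse away the intracellular inhibitors, so the question is whether this pipette solution does so.

The recording itself is well covered. Caesium suppresses potassium currents, EGTA limits calcium-activated currents, and leak correction, rectification and NS8593 block support the identity of what remains. Series resistance is monitored, and a consistent plateau would show that 400 seconds is long enough to reach a steady state. A partly inhibited current, however, would pass all these checks too.

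Free Mg2+ is itself inhibitory, but the sentence names its concentration and so allows for that. It does not allow for MgATP, which inhibits TRPM7 in addition to the effect of free Mg2+. With a dissociation constant of roughly 0.1 mM, about 70% of the ATP remains bound at 0.25 mM free Mg2+. That leaves around 3.5 mM MgATP, within the range expected to suppress TRPM7 homomers appreciably.

The presence of TRPM6 complicates this, because partnering with TRPM6 can greatly reduce the sensitivity of TRPM7 to MgATP. If heteromers carry nearly all the available current, the plateau could indeed lie close to the maximum, and strong suppression should not be assumed. Yet expression of both proteins does not establish how they are assembled. As an illustration, if homomers supplied 40% of the potential current and were 60% inhibited, the plateau would be about a quarter too low even with completely insensitive heteromers. Neither rectification nor NS8593 block would reveal that missing fraction, and fifteen cells with one solution would only measure the same condition more precisely.

The claim of full current may therefore be true, but this pilot cannot establish it. Doing so would need a comparison without MgATP at matched free Mg2+, which can wait for the larger study, since the present solution gives a useful baseline with near-physiological ATP.

The recordings should proceed as planned, with the sentence changed to: “Plateau values represent native TRPM6/TRPM7-like current at +80 mV with 0.25 mM free Mg2+ and 5 mM added MgATP in the pipette.”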